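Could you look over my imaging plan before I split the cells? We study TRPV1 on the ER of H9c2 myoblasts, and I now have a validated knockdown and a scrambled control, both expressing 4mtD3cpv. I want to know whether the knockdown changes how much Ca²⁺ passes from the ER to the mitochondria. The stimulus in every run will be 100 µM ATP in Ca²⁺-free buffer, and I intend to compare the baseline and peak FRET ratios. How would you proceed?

A Ca²⁺ sensor reports well when the event appreciably changes its occupancy. For 4mtD3cpv, with a Kd around 0.6 µM, a slow leak through ER TRPV1 may fail to do that. If you were evoking that leak, I would recommend the more sensitive mito-R-GECO1 and up to 10 µM resiniferatoxin. I would also have you record immediately, since the matrix rise gives way to a fall by half an hour.

Your stimulus is ATP, which produces a large, rapid release through IP₃ receptors. That transient and your resting comparison both suit 4mtD3cpv, so keep your plan.

Record both emission channels with identical settings in the two groups, and keep the time in Ca²⁺-free buffer constant. Collect a stable baseline, add ATP, and follow the peak and recovery. Subtract background, then extract each cell's resting ratio and peak increase. Include vehicle runs and summarize by independent culture. If the groups differ, compare their ER store content before attributing the difference to the transfer step itself.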